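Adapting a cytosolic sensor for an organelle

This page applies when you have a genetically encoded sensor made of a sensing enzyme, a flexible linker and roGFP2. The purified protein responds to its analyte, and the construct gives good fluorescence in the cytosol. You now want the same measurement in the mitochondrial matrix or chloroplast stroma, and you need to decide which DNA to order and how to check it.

Shorten a long linker when you add the targeting peptide. A linker that works in vitro and in the cytosol can keep the sensor out of organelles, so simply tagging the existing construct may fail outright.

1. **Make the shortened version your main construct.** For the NADPH sensor built on NADPH-thioredoxin reductase C (NTRC), join the targeting peptide, NTRC with both catalytic domains, a 30-residue Gly/Ser/Ala linker and roGFP2, in that order. Thirty residues permits targeting where 45 can prevent it, and it preserves the NADPH response.

2. **Use an ordinary targeting peptide.** Take the human cytochrome c oxidase subunit 8 presequence for mitochondria or the pea ferredoxin-NADP+ reductase transit peptide for chloroplasts. Stronger presequences and new linker compositions are untested remedies.

3. **Order the original length with the same peptide.** This isolates the linker's effect. For other sensors, compare two or three lengths, since too short a tether could hinder domain contact.

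4. **Image each variant against an organelle marker.** Diffuse cytosolic signal indicates a targeting problem, while no signal could also mean poor expression or degradation. Use protease protection if you need proof of matrix localization.

5. **Confirm that the localized variant senses.** Test purified dimer with NADPH, because the monomer is unresponsive, and perturb NADPH supply in cells. Include a control with the same linker and all four NTRC active-site cysteines changed to serines. Dithiothreitol and peroxide responses prove nothing about sensing, because roGFP2 responds even in this control.

6. **Calibrate inside the organelle.** Record the 405/488 nm excitation ratio at full reduction and full oxidation. Keep time-matched untreated cells, since mitochondrial signals can drift toward oxidation in nutrient-poor buffer.

Treat 30 residues as a starting point. The evidence is qualitative and limited to one sensor, the mechanism is unknown, and exact linker sequence may contribute. Cytosolic constructs need no shortening.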